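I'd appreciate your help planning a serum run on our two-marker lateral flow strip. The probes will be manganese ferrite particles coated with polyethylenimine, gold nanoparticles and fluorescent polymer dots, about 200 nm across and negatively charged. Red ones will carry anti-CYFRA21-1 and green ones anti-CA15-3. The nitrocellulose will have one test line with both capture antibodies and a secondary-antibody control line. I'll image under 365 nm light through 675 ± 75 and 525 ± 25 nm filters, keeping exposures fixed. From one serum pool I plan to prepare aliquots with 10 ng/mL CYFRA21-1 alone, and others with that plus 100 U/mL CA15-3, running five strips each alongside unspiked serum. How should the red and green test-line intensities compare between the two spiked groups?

I start with what changes between the groups: both contain the same serum and CYFRA21-1, so the extra CA15-3 should simply recruit more green probes to the line.

Could it recruit red ones too? The cytokeratin fragment and the mucin are unrelated, so substantial antibody cross-reaction is unlikely. Exposed polyethylenimine could bind mucin, but the finished probes are negatively charged, which argues against much of that. General serum stickiness would be shared by both groups.

Next I consider light leaking between channels. The filters pass 500–550 and 600–750 nm, so red emission should barely enter the green image. A green emission tail could enter the red one, but the green signal would need to be much brighter, or its tail unusually strong, to cause a large rise. A strip run with only green probes would measure that fraction.

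I also wonder whether the extra particles could crowd or shade the red ones, since ferrite and gold absorb light. Each marker has its own capture antibody, and the particles spread through a porous membrane, so I would expect a substantial loss only on a very dark, heavily loaded line. A modest effect is more likely here.

I therefore expect about the same red intensity in both spiked groups, above unspiked serum, and clearly stronger green with the added 100 U/mL CA15-3. Green in the CYFRA21-1-only group should match unspiked serum. It need not be zero, because normal serum contains CA15-3, typically below about 30 U/mL.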